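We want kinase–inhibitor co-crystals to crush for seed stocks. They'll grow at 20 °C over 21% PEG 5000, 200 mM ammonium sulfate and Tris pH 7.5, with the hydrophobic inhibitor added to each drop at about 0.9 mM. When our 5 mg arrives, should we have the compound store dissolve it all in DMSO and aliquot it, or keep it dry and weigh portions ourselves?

The first option commits your whole supply to a solvent before you know what happens when that solvent is watered down. Solubility often falls far faster on dilution than concentration does, so a clear stock can give a cloudy mixture. In your case, the inhibitor would be stranded at almost millimolar strength in PEG and sulfate. You could end up with nothing to crush, and with every aliquot carrying the same problem.

Keep it dry. Delivery from DMSO can produce enough precipitate to stop co-crystals forming, even where a different vehicle lets them grow. Make one portion 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and use 0.2 µl per 2 µl drop. The surfactant probably keeps the inhibitor dispersed, but the recipe may not suit every compound. Compare it with a small DMSO portion, including no-protein and no-inhibitor drops for each, and take your seeds from whichever condition gives crystals with ligand visible in an omit map.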